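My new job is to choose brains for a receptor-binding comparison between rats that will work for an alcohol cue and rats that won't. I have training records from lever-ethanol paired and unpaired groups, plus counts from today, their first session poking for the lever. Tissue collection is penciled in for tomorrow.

Collection has to wait, or I could mislabel animals irreversibly. An ethanol cue's reinforcing effect may show only on some later days, and only in sign-trackers, the lever-engaging rats. I'll complete four daily unrewarded tests, then model paired versus unpaired aperture preference across sessions, also contrasting sign-trackers with other paired rats.

Blaming exploration of new holes would be speculation, and brief habituation wouldn't have guaranteed a preference today. Food cues elsewhere commonly succeed in one session without reported habituation. Since laboratories disagree on timing, I'll check our daily curves before assigning labels.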